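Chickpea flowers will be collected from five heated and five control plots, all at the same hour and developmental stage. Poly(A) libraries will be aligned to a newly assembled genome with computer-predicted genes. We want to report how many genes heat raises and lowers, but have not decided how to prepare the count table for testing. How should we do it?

Daily expression rhythms would be the first concern, but simultaneous sampling controls for them.

Less obvious is that software has defined the things being counted. Where it splits one repeated source into many units, a single disturbance masquerades as a broad response. Here, predicted genes could lie in ribosomal DNA repeats, so whichever treatment retains less rRNA would seem to have extra genes switched down.

Soybean's Wm82.a2 contains dozens of such models, which can pass expression filters as a group, possibly because of unequal carryover. This chickpea annotation may or may not share the fault, so identify any before interpreting totals:

1. Flag transcripts matching nuclear or organellar rRNA at approximately 90% identity over 100 bases.
2. Divide rRNA reads by total reads in each library, counting each read once, and compare treatments and extraction batches.
3. Remove flagged models and keep one entry per locus, then normalize and test.
4. Present both directions' totals with and without the flagged models.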